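In a marine microalga that readily develops virus resistance, weakly susceptible strains can be cleared in soft agarose yet show no lysis in liquid. On such hosts, a liquid-only screen can miss up to about half of the plate positives. The assays can agree on the highly susceptible isolation host, so checking only that strain can hide the problem. Lysis in liquid alone can also occur, though the evidence for this is thin.

The cause is unknown. Semisolid growth may change susceptibility, results may vary between runs, or a concentrated spot may simply deliver a higher effective dose, perhaps clearing cells without the virus propagating. Whatever the cause, a negative in any host-range assay means only that no lysis was detected at that dose with that readout.

Run both assays to catch positives that either alone misses. This costs a second assay and does not establish which result reflects productive infection.

1. Use the same lysates, starter cultures, light and temperature for both.
2. Embed cells in medium with 0.15% agarose, spot 3 µl of lysate in duplicate, and score clearing at 7 days.
3. Set up triplicate 200 µl cultures with 10^6 cells per ml and 10^7 virus particles per ml. Follow chlorophyll fluorescence against uninfected controls for 15 days. Read the whole curve, because lysis can be slow or followed by regrowth.
4. Report each assay separately, with its dose.

Where results disagree, repeat both with tenfold dilutions and a virus-free filtrate control. Discrete plaques indicate propagation, whereas clearing only in concentrated spots leaves infection unconfirmed. If a higher dose produces lysis in liquid, standardising the dose is the first thing to try.

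The gap is known in *Ostreococcus tauri* with its type 2 viruses, and spot and liquid assays also disagree in phage work. Its size and direction shouldn't be assumed elsewhere, since other hosts or doses might change both. In a similar system, screen in one format and add the second for weakly susceptible hosts and any negative that your conclusion depends on. This takes a few plates or wells and about two weeks.

One format is enough for routine checks on host–virus pairs where the two are known to agree. Liquid alone also suffices when you are asking whether a culture will crash at the tested dose and conditions, or when reproducible collapse with clear virus production already establishes lytic infection.

If your subset agrees, keep the cheaper assay and state its format and dose. If it disagrees reproducibly, or the exact host range is your main result, test the whole panel both ways.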